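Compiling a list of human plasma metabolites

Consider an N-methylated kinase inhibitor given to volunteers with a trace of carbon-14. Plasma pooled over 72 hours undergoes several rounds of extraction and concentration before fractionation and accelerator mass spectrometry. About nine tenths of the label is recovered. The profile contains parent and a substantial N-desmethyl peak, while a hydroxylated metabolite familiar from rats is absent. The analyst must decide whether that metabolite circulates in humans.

A radioprofile records where the label resides at the end of preparation. During hours of handling, an N-hydroxymethyl metabolite may release formaldehyde and join the N-desmethyl peak. Provided the label lies elsewhere in the molecule, recovery is unaffected. The chromatogram looks plausible, and LC-MS of that extract repeats the omission.

The decisive check therefore starts from plasma frozen separately before pooling. Thaw aliquots representing the full 72 hours, remove protein with one cold precipitation, and omit evaporation. Analyze them without delay by high-resolution LC-MS next to the processed extract. Look for all known metabolites and likely breakdown products, including those 15.995 Da above and 14.016 Da below parent, and establish identity by retention and fragmentation. Then compare each signal, relative to parent, between preparations.

A metabolite present only in fresh aliquots belongs on the circulating list, unquantified until a calibrated, stability-controlled assay exists. The N-desmethyl value may then represent both compounds. Evidence for such losses is narrow, so test conversion by taking spiked blank plasma through both procedures.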